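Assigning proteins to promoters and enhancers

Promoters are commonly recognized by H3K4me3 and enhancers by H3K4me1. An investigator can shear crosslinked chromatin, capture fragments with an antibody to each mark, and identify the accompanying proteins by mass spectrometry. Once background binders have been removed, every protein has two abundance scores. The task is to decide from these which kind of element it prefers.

Take the higher score as a tentative answer, record the ratio, and label every PRC1 and PRC2 subunit unreliable. A pulldown reads the marks on all occupied fragments, regardless of where a protein's peaks are annotated. Polycomb covers broad stretches around weakly active promoters, often with little of either mark. Its scores nearly tie, and a slight H3K4me1 excess can misclassify PRC2 as an enhancer binder. PRC1 may tip the other way. Replicates share this bias. The evidence comes from one mouse stem cell line, so check other systems against ChIP-seq.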